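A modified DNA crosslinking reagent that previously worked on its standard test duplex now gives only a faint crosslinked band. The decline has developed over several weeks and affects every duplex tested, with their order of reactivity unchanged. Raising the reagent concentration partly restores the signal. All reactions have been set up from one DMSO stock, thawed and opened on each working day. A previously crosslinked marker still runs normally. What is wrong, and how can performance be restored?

The reagent has most likely degraded in the DMSO stock. DMSO absorbs water whenever it is opened, especially while cold, and many crosslinking groups slowly hydrolyze. A lower active concentration explains the gradual decline, unchanged reactivity order and partial rescue, while the normal marker argues against a gel problem.

Make a new stock from solid in freshly opened anhydrous DMSO. Compare old and new side by side on the standard duplex at the original concentration and at threefold above and below it, with a no-reagent control. Recovery with the new stock confirms the diagnosis. Discard the old one rather than adding more, since its breakdown products may compete for DNA.

If both perform poorly, check the solid by LC-MS or NMR and repurify or replace it if necessary. UV absorbance alone can mislead because degraded material may retain the chromophore. If the solid is sound, remake the buffer, check its pH and renew any activator. For a photoactivated reagent, check lamp output too.

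Store the new stock in tightly capped, single-use aliquots at −80 °C, dark and with desiccant, and let each reach room temperature before opening. Add it to the reaction last, without an aqueous predilution. If even unopened aliquots lose activity, store dry portions and dissolve one on the day, since DMSO itself reacts with some electrophiles.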